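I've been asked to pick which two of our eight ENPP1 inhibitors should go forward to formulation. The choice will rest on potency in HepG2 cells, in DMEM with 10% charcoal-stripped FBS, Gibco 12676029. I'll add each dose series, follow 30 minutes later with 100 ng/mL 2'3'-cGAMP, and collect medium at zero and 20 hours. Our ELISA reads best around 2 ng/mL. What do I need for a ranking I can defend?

My ranking depends on each curve's upper plateau, so I need to read the fully inhibited wells properly. I'm tempted to allow for serum destroying much of the cGAMP overnight. But in this serum it persists on HepG2 cells once their ENPP1 is blocked. If I underdilute, those wells will exceed the ELISA's range and distort my potency estimates.

So I'll try 1:50 first for the high doses. Untreated HepG2 cells do degrade cGAMP, which means vehicle and partly inhibited wells also need less diluted aliquots. A protective inhibitor throughout the medium would erase the differences I'm ranking.

I can't vouch for our bottle yet. I'll run the same 20 hours at 37 °C in replicate wells without cells or compounds, with and without serum. Loss only with serum means a different lot, and loss without serum too means checking my technique and the kit. If neither drops beyond replicate scatter, the lot is suitable, though I won't have learned why. Then I'll run all eight series in it with no background inhibitor.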